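**Testing tolerance in context**

Seeing the detergent SDS inactivate free hantavirus, one might conclude that it also makes infected cells safe to handle. It need not: unheated SDS can leave them infectious. Thick lysate may shield the virus, or there may be too little detergent per cell.

Antibiotic potency can travel equally badly. Targocil blocks export of a staphylococcal wall polymer and halts growth in broth. For unknown reasons, much higher doses can still let that polymer accumulate in bacteria held in serum. These cases have no established mechanism in common, but in each an agent looks more powerful in the simpler preparation.

**Worked case**

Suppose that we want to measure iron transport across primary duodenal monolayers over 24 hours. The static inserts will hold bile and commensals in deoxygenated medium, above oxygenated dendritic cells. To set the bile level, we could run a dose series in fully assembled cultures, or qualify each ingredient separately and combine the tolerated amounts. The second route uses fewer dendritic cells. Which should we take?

The second route predicts survival in a mixture from exposure to its isolated parts. Taking a system apart can remove protection that nobody knew was there. The epithelium is now the target and bile the agent, while commensals supply the surroundings, as cell contents and serum did above. Separate testing would push the dose down, leaving us to study iron transport in unrealistically little bile.

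This system has a further peculiarity, so far supported by limited evidence. The protection runs both ways: bile alone and commensals alone can each ruin the barrier, while their combination preserves it. Neither ingredient should have to qualify by itself.

Take the first route. Inoculate about 10^5 bacteria per mL with 0, 2, 4 or 8 mM bile salts, at 4:1 with phosphatidylcholine, keeping sterile counterparts only for interpretation. Judge live/dead staining and Lucifer Yellow permeability against hypoxic wells lacking both bile and bacteria. Adopt the passing dose nearest the fasted level of 4 mM, and do not halve it untested, since less bile may permit overgrowth.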